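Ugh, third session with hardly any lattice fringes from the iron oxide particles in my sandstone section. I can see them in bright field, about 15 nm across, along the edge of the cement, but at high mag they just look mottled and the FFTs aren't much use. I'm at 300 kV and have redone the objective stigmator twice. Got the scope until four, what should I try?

Try the thinnest edge you can find, ideally with particles jutting into the hole. My best bet is that cement or glue above and below them is swamping the fringes.

First, spend ten minutes checking the microscope on gold or thin, oriented quartz. If that gives no fringes either, check drift, eucentric height and coma-free alignment, and remove any small objective aperture. If the FFT rings from an amorphous edge are round, leave the stigmator alone.

Orientation is the next suspect. Choose particles that look dark in bright field and change contrast with a slight tilt, or that light up in dark field. Screen a dozen using the live FFT. At 0.5 Å per pixel or finer, take a short focal series with exposures under a second, looking for 2.5 and 2.7 Å, plus 3.7 Å for hematite or 4.2 Å for goethite. Focus nearby, and cut the dose if the mottling grows as you watch.

If thin particles look mottled from the first frame, take a diffraction pattern from a cluster. Broad rings near 2.5 and 1.5 Å suggest ferrihydrite, which would explain the poor fringes.

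If you have nothing by three, spend the last hour on nanobeam diffraction and EDS, then give the section a few minutes of argon polishing at 0.5 to 1 kV before your next session.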